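Finding nearly every metabolite's main ion might persuade you that a mass spectrometry run was processed well. Yet on TripleTOF data, a default intensity filter can remove the faint companion ions that software needs to assign each compound's mass.

Likewise, the program HotNet2 seeks connected disease genes within a supplied shortlist. In a small study, listing only statistically significant genes shuts out real ones with modest evidence. Both filters demand a strength that many true cases lack.

Exercise.

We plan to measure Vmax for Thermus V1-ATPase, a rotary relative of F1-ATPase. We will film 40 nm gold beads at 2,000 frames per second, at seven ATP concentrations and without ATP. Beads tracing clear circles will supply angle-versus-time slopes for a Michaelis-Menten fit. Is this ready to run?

Solution. Demanding a circle also admits only conspicuous cases, so rotors with blurred tracks could vanish like faint ions or modest genes. With F1, this can discard most rotors and favour slow ones, lowering Vmax by roughly a fifth while Km and the fit look normal. For V1, that is a suspicion to test.

Loosening the filter is insufficient here, because angle tracking loses turns in noisy traces. Both select and measure beads from the power spectrum of x + iy. With forward power F and reverse power R, calculate sum(F − R)/sum(F + R), excluding slow drift. Start by requiring 0.15, and tighten until almost no ATP-free beads pass. Take each speed from the centre of a Gaussian fitted to F − R. Then compare the spectral speeds of clear circles with those of the other rotors, which should reveal whether circles run slow in V1 too.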